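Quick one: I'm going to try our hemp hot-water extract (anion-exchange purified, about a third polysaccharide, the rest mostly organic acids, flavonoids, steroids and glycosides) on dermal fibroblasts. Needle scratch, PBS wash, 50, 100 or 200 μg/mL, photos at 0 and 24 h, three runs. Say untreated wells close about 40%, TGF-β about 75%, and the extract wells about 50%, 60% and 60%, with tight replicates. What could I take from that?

Let's start with what the photographs measure, which is how much bare plastic gets covered in 24 hours. Cells can cover it by crawling, spreading or dividing. If the extract did nothing, we would expect about 40% closure at every dose, whereas we have 10 to 20 points more, with TGF-β showing that the cells can respond.

Could a partly purified mixture be damaging the cells? Dying or detaching fibroblasts generally leave a wider gap, so toxicity would tend to hide a benefit. To fake one, it would have to loosen the sheet enough to shift cells into the scratch, which we should see as rounding and holes in the photographs. Mild toxicity could contribute to the plateau at 200 μg/mL, but a saturating response explains that equally well, and neither undoes the increase.

Could division supply the extra coverage? Fibroblasts can divide within a day, particularly in serum, so it could supply a meaningful share. That would still be real closure, but we would need a mitomycin C arm or EdU labelling before calling it migration specifically.

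So we can take it that the extract modestly promotes fibroblast scratch closure in vitro, levelling off around 100 μg/mL at 1.5 times the untreated closure. That is a little over half the gain from TGF-β, at 20 points against 35. We should credit the extract as a whole, since two thirds of it is something other than polysaccharide and any of those components could be active.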